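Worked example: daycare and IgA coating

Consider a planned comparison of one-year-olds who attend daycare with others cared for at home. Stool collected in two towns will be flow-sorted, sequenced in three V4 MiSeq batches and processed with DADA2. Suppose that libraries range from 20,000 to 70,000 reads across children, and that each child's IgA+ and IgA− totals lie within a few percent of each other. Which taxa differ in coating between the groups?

In data of this kind, IgA Index profiles vary with the raw read imbalance between a sample's fractions, even after rarefaction. When that imbalance differs among samples, it is worth modeling as log2(IgA+ reads / IgA− reads). Here, however, each child's two totals nearly match, so the quantity is close to zero throughout. The spread from 20,000 to 70,000 reads lies between children and leaves no imbalance within pairs to explain.

Proceed in the ordinary way. Rarefy to 5,000 reads, and add 0.0000001 to each relative abundance to obtain pos and neg. Score each taxon as −(log pos − log neg) / (log pos + log neg), keeping those present in more than a quarter of the samples in every batch.

Batch differences are still to be expected, so test for them by PERMANOVA on Euclidean distances. Fit index ~ daycare + batch + town + age + sex, control the false discovery rate, bootstrap the hits and verify that batches agree on direction. Report this standard analysis, with no depth term.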